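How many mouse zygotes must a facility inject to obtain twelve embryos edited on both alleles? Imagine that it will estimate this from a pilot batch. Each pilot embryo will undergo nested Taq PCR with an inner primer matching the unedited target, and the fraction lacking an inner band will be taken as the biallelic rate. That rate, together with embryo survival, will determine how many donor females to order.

A band appears when enough primers are extended to start exponential copying. At 1.5 mM MgCl₂, extension can also occur on small-indel alleles. Each resulting copy carries the primer's own sequence, so its descendants match perfectly and amplify normally.

Let p be the true biallelic fraction, and m the share of those embryos that nevertheless give a band. Provided wild type is always detected, the blank fraction is q = p(1 − m). With survival s, the calculated requirement is N = 12/(sq), which is inflated by 1/(1 − m). If half the mutants gave bands, the order would double.

We must therefore shrink m without losing wild-type detection. At mouse loci, 0.8–1.0 mM MgCl₂ suppresses most indels near the cut. Hotter annealing can also serve, though findings vary by laboratory, so test an annealing gradient alongside 0.75–1.5 mM magnesium, finely spaced below 1.0.

The two requirements define the controls: a sequenced one-base mutant must repeatedly stay blank, and a 1% wild-type mixture must amplify. Score the pilot under conditions meeting both, confirm the blanks by sequencing, and calculate N from that confirmed fraction.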